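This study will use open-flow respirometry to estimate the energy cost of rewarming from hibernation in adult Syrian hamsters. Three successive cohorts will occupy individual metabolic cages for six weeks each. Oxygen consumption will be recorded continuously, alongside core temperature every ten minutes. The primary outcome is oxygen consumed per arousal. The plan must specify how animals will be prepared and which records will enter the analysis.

Freely fed cohorts would yield few arousals, because their onset typically lies about three months away. We will therefore use food shortage as the trigger, subject to specific ethical approval.

Days 0–20 will provide normal feeding, 5 °C and eight-hour days. This period will not be compressed, as sustained cycling appears to require it. Animals weighing 115–135 g will then lose their hoards and receive 10 g on day 21, 5 g on day 22 and 3 g daily subsequently, retaining nests and water. Onset is anticipated near day 31. Because this timing has single-laboratory support and the food type is uncertain, a pilot will check onset, weight loss and arousal on chow.

We will report the proportions entering torpor and continuing to cycle separately. Only spontaneous arousals will contribute to the primary outcome. Animals reaching preset weight-loss or bout-duration limits will be rewarmed, refed and reported. Daily five-minute breathing checks will prompt immediate veterinary attention if negative.

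Estimates will describe early cycles in food-restricted animals and cannot be assumed to represent well-fed hibernators.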